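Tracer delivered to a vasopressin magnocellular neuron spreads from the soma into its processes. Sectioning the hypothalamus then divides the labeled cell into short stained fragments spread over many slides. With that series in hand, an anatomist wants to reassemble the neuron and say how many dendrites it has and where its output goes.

Tracer fills axons and dendrites alike, and both can look beaded, so a fragment cannot establish identity. Elimination also fails, because the soma and proximal dendrites may produce several axon-like processes. Therefore, classify each by its entire course: destination, sustained caliber and branching. Label can lapse within myelinated tracts, so search beyond them and mark connections as inferred. A collateral adds no origin, and a short beaded twig proves none, so count both separately from independent axons. Evidence for multiple origins is scant, so verify each by focusing through it.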